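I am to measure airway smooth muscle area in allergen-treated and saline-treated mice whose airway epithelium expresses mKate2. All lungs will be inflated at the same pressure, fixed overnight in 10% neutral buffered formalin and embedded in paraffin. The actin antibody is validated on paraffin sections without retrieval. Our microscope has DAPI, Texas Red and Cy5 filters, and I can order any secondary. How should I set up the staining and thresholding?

The obvious worry is that formalin will mask the epitope, but this antibody is validated for just such sections.

What I am less sure about is the label that the tissue brings with it. Calling a channel empty would mean trusting the processing to wipe it, and a small, sturdy source of signal can outlast the cell that held it. Ethanol-preserved milk comes to mind: its bacteria ought to lose their DNA when host DNA is digested away, yet enough can remain for sequencing, and nobody knows why.

Here the possible survivor is mKate2. Despite its far-red billing, it has excitation and emission peaks near 588 and 633 nm, against 590 and 617 for Alexa Fluor 594. With that secondary, I would expect to score glowing epithelium as muscle, and might mistake epithelial thickening for muscle growth.

Native mKate2 can indeed show through Texas Red filters after formalin, embedding and dewaxing, with no antibody or retrieval, so I will treat that channel as taken. Before ordering, I will mount a rehydrated reporter section with DAPI alone and image all three channels, alongside treatment-matched reporter-negative lung at the same exposure. Provided that Cy5 is clear, I will use Alexa Fluor 647, excited near 640 nm, with a threshold at which the reporter-only section gives almost no area.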